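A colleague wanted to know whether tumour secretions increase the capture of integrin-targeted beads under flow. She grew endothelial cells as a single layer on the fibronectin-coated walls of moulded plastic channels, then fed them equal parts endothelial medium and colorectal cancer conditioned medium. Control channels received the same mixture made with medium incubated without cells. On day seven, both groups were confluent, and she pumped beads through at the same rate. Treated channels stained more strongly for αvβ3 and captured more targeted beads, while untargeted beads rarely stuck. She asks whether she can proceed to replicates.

She can proceed with the mixture she has. Equal parts conditioned medium becomes a concern when endothelial cells and fibroblasts must build their own vessels in fibrin and keep them open for about a week. Strong tumour signals keep those vessels sprouting and swelling, so flow becomes unreliable even as marker expression climbs. Such cultures call for about one-third conditioned medium, checked by perfusion.

Here the cells form a monolayer on moulded plastic. The device fixes the flow path, and there is no self-assembled network to distort or gel to pull away from a wall. Diluting the treatment to protect perfusion would gain nothing and might weaken the response she wants to measure.

Her controls also suit the question. The cell-free mixture accounts for carried-over serum and base medium, and the untargeted beads show the background sticking.

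She should repeat the experiment with independent batches of conditioned medium, holding flow rate, bead concentration and wash time constant. She can then compare bound beads per unit of confluent area, treating each independent run as a replicate.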